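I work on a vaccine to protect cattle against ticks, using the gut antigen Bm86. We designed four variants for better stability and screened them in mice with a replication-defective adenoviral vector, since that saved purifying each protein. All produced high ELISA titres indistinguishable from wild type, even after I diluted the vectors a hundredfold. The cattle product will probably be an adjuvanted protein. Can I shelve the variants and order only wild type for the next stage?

Purify the variants too. Adenovirus can make unequal antigens look equal, and dilution may merely leave fewer cells that each still produce plenty. That mechanism is conjecture, and the sparse evidence comes from another antigen, so test it with yours.

Pilot wild-type protein in mice at 5 µg in squalene emulsion. Adjust until titres sit above background but distinctly below your adenoviral titres. Then compare all five proteins on one schedule. This weaker comparison is the essential step.

Plan on roughly ten animals per group, refined by n ≈ 16(s/log10 F)², where s is the standard deviation of log10 titres and F is the smallest useful fold improvement. Allow extra for making four comparisons.

Coat your plates with wild-type Bm86 and calculate each variant's titre ratio to wild type, with a confidence interval, keeping the adenoviral data separate. Shelve a variant if its protein interval also rules out F. Advance repeatable winners after checking their folding with conformation-specific antibodies. Finally, test the intended formulation in cattle, since higher mouse titres do not establish tick protection.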